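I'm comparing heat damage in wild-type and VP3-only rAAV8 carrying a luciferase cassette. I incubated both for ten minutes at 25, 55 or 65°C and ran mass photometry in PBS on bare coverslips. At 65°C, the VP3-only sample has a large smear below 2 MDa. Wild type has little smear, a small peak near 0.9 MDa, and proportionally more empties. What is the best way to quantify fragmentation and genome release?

Most people would subtract a PBS blank and integrate the smear, but that counts a capsid-dependent background as fragments. The background accompanies repeated binding and unbinding. Wild type largely stops unbinding after heating past about 60°C, while VP3-only continues, so your difference may reflect adhesion alone. I would proceed as follows.

1. Display all six histograms with their negative halves.
2. Using matching positive and negative capsid windows, find the share of events that are unbindings. Expect somewhat under half for unheated capsids and near zero for stuck ones.
3. See whether the smear and its negative counterpart follow that share. If so, suspect background, but do not subtract either the negative half or the 25°C sample.
4. Because this explanation is inferred, run sedimentation velocity at 230 and 260 nm. If nothing trails the capsids, call the smear background.
5. Add nuclease. Disappearance of the 0.9 MDa peak identifies real DNA.
6. Before attributing the extra empties to ejection, repeat with verified empty-free vector or count against an internal standard. Preferential destruction of full capsids shifts the proportion too.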